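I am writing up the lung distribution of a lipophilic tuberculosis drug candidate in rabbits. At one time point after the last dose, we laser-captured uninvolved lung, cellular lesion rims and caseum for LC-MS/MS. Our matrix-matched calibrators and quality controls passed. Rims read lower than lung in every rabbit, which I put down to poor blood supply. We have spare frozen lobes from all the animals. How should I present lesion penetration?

Hold back the blood supply explanation until you have compared these readings with homogenates. Microdissection can miss severalfold more drug in one tissue than another, making a drug-rich lesion look drug-poor. Calibrators spiked at extraction cannot detect earlier losses or drug left bound, and consistency across rabbits shows only precision. How widely this occurs is uncertain, so measure it for your candidate.

From each rabbit's spare lobes, homogenize uninvolved lung and, separately, cellular lesions trimmed of surrounding lung. Work cold, and test stability in both matrices. For each tissue, calculate f as the geometric mean of the per-rabbit ratios of microdissected to homogenate concentration. Multiply your rim-to-lung ratio by f(lung) / f(lesion), carrying forward both confidence intervals.

For caseum, borrow the lesion factor, declare the assumption, and see whether other plausible values alter your conclusion. Show raw and scaled results, noting that whole lesions only approximate rims.

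If the lobes prove unusable, report that the drug reaches the sampled regions and that their ranking is unresolved.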